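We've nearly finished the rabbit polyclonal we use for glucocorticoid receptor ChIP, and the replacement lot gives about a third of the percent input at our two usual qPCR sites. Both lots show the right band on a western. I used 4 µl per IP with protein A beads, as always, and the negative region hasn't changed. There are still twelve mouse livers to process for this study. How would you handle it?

I'd titrate the new lot before committing any livers. It may simply contain less active antibody, and a western doesn't test binding to crosslinked protein.

1. Compare 4, 8 and 12 µl against 4 µl of the old lot on one spare chromatin preparation, with enough beads for the highest dose.
2. If recovery returns and the negative region stays low, use that amount and reserve more of the lot.
3. If it plateaus low, ask the supplier for the old lot or a replacement, or test another ChIP-validated antibody. Lower recovery is still usable if enrichment is clear and reproducible.

Run all twelve with one lot, and repeat a few earlier samples to measure the lot effect. If lot would coincide with treatment group, rerun the earlier samples from stored chromatin.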